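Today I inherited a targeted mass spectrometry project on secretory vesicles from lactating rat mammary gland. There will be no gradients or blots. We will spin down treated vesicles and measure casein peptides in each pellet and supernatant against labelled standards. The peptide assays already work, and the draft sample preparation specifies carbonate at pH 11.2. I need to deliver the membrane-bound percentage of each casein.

The spectrometer will count unextracted contents as bound, and carbonate leaves such contents in casein-rich vesicles even with saponin, DTT and salt. I need to permeabilise them while breaking up the micelles. I will substitute 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20 for 30 minutes at 4°C, then pellet and wash. That should remove β-casein and spare bound αs1-casein. Since only qualitative blots support the advantage, I will monitor protein disulfide isomerase peptides to confirm luminal emptying.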